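**Testing inhibition under strong drive**

When a system is stimulated far beyond its needs, substantial inhibition may leave its output unchanged. Interferon, for example, makes cells produce defence proteins that coat the vacuoles sheltering parasites. A kinase that reduces this coating can seem inert at routine interferon doses, possibly because there is more protein than it can handle. Its effect emerges near the threshold of induction. In general, a negative result may reflect the balance between stimulus and inhibitor.

**Worked case**

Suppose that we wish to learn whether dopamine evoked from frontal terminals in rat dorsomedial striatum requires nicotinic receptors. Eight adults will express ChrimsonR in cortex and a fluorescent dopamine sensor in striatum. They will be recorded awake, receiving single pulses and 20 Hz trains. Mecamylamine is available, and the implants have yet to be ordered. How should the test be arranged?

Here too an imposed stimulus meets a limited inhibitor. The light corresponds to the interferon, and whatever drug reaches the striatum to the kinase. With a convenient intraperitoneal injection, enough receptors might remain to sustain release, and we would wrongly call them dispensable.

In mice, even 10 mg/kg given systemically can leave this response intact while strongly reducing sensory-evoked dopamine. That strong drive is responsible remains a conjecture, as does the extension to rats. The remedies also differ: lowering interferon exposes the kinase, but dimming the light cannot be counted on, and peripheral effects limit larger injections.

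Order optofluid cannulas, which carry light and drug to the recording site. Record a baseline, infuse 2 µg/µL mecamylamine at 0.06 µL/min for about ten minutes, and record again. These mouse settings remove about 60% of the response and are only a starting point for rats. Settle the matter by comparing drug with saline infusion in each animal.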